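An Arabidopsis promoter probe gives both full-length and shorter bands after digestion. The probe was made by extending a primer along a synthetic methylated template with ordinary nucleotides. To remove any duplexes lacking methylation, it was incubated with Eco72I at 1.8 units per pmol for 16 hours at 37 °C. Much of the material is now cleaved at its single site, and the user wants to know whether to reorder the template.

Test a known hemimethylated duplex before replacing anything. Extension with ordinary nucleotides leaves the new strand unmethylated, and you should expect this digest to destroy about half of such a probe even when the template is perfect. Protection is partial with either strand methylated. A methyl group next to the cleavage point does not ensure survival, and neither does a seemingly mild enzyme excess.

Anneal oligonucleotides matching the probe to make unmethylated, fully methylated and both hemimethylated forms, then digest them exactly as before. The first should be completely cut and the second almost untouched. Measure the cut fraction, h, of each remaining form on the same kind of gel as the probe, since denaturing gels also count nicks.

Cleavage close to the matching h is consistent with a sound probe. Clearly greater cleavage, C, suggests an unmethylated fraction of about (C − h)/(1 − h). Use your measured h, because one half is only a thinly supported guide. If the probe must survive this digest, methylate both strands.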